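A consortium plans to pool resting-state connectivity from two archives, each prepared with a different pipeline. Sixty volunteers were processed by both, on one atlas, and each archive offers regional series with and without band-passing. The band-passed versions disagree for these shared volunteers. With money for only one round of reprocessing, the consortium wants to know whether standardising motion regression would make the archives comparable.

Covariance sums contributions across frequencies. A filter H weights the cross-spectrum S, giving covariance = ∫|H(f)|² Re S(f) df. Unequal filters can therefore change correlations even under identical motion regression.

A skipped filter leaves H = 1 whatever the label says, as in ABIDE's "filtered" NIAK series. It follows that max|filtered − unfiltered| is zero and power persists above the upper cutoff. Check both signs in each archive.

Then calculate each volunteer's gap, arctanh(r₁) − arctanh(r₂), as supplied and after identically filtering the unfiltered series. The change estimates the mismatch's share. Test motion regression against the surviving gap before funding reprocessing.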